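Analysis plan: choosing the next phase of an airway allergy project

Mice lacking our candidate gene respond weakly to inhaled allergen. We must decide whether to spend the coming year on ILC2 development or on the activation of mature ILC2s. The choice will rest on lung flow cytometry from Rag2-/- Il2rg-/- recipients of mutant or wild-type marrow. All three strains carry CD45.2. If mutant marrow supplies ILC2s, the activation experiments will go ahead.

The deciding endpoint will be ST2+ CD25+ ILC2s per lung, judged against untransplanted hosts. A Gata3-based count could commit us to studying cells that never develop, because these hosts can harbor immature Lineage- CD127+ cells, some Gata3-high, that lack ST2 and CD25. That observation comes only from descriptive work on unirradiated lungs, and laboratories differ in whether they detect it. We will therefore establish our own baseline.

1. We will substitute congenic or reporter-marked hosts if available. This would settle origin, although maturity would still need demonstrating.

2. Mutant recipients, wild-type recipients and untransplanted controls will all receive 200 cGy twice, four hours apart. Recipients will get two million marrow cells the following day. All lungs will be stained together six weeks later, without presuming that irradiation eliminated host cells.

3. We will select Lineage- CD127+ Gata3-high RORγt- events and then require both maturity markers. The assay will be accepted only if this gate is essentially vacant in untransplanted controls and clearly occupied in wild-type recipients. Frequencies will accompany absolute counts.

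4. Donor B or T cells will confirm engraftment before any absence is interpreted.

5. Activation work will proceed if mutant recipients have mature cells clearly above baseline. An absence of ILC2s despite engraftment will favor developmental work. Gata3-high cells lacking the markers will postpone the decision, however reproducible they are, since they could be host-derived, arrested or merely altered in marker expression. We will sort and genotype them to determine their source.

6. Any competitive follow-up will include a wild-type CD45.1 plus wild-type CD45.2 arm with matching conditioning and harvest date, since either marrow may engraft better. For each mouse, we will calculate CD45.2/CD45.1 ratios of counts and marker intensities in the mature gate and compare them between arms. Untransplanted controls will remain necessary, because competitors do not separate mutant from host.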